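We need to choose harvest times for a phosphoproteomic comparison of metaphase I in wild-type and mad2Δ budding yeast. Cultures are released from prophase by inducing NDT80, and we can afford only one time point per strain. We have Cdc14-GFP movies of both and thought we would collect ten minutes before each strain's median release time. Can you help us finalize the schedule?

That schedule could harvest the mutant before metaphase. Cells lacking Mad2 or Mad1 often release Cdc14 while their kinetochores are still unsplit, and they take longer to reach a briefer metaphase.

Run a pilot with Rec8-GFP and Mtw1-tdTomato under your harvest conditions. From induction, time kinetochore reclustering, splitting, and the abrupt, sustained fall in bulk Rec8 that marks anaphase I. This separates the entry delay from metaphase itself. Harvest each strain when the largest fraction has split kinetochores and still retains bulk Rec8. If you only need checkpoint removal, consider mad3Δ, which preserves event order.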